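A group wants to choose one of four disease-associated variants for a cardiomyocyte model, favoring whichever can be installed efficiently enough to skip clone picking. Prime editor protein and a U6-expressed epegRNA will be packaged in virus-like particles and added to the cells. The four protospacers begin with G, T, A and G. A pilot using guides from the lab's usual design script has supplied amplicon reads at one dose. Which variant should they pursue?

The usual approach is to rank the sites by pilot editing, but that may rank the guide construction instead. Many scripts prepend a G for U6 transcription, so the T and A sites may have been tested with 21-nucleotide spacers and the others with 20.

Consider how an edited read arises. A guide must bind the editor, travel in a particle, and direct nicking and reverse transcription before the complex decays. Below saturation, approximately:

Edited fraction ∝ particle dose × loaded editors per particle × success per loaded editor.

An epegRNA binds Cas9 less tightly than an ordinary guide and tends to limit the second factor. An overhanging G probably weakens loading further, and may reduce the third factor by slowing target opening and nicking. Recipient cells make no replacements. The loss can be roughly three- to fivefold at some targets, enough to reorder the candidates. Because it depends on sequence, no fixed correction can repair the pilot.

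The comparison therefore needs these steps.

1. Inspect the plasmids, and rebuild extended spacers as exactly the 20 nucleotides upstream of the PAM, even where the first is T. Leave spacers that naturally begin with G unchanged.
2. For the T and A sites, also build G followed by positions 2–20. Confirm that neither vector nor overhang supplies another G.
3. Produce and concentrate all versions together, keeping the originals as comparators.
4. Apply replicated dose series matched by capsid ELISA, and sequence after about three days.
5. Calculate efficiency as correctly edited, indel-free reads divided by all aligned reads.
6. Pick each site's best spacer below saturation, then see which site reaches the required editing at a practical dose.

Evidence for the penalty covers few targets in cultured cells, and starting bases may differ in transcription, so let these measurements decide between the two 20-nucleotide designs.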